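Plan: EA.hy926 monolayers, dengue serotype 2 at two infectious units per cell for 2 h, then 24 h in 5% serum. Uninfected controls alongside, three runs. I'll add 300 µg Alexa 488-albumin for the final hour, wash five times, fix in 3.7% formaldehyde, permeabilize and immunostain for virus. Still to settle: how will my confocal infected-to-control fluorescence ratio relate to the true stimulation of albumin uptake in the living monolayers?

Washing, fixing and permeabilizing were developed for proteins, and rely on the target having amines that formaldehyde can crosslink. A tracer without them can wash out, but albumin is rich in lysines and should stay anchored in its vesicles. Alexa 488 tolerates fixation and is largely insensitive to endosomal pH. Modest losses should affect both groups proportionally and cancel in the ratio.

Dying cells could admit albumin nonspecifically, and enough bright ones would inflate your mean. However, dengue at this dose usually causes little death in these cells by 24 hours in serum. Intact monolayers, normal nuclei and punctate rather than diffuse signal would confirm that this contribution is small.

Your ratio should therefore approximate the true fold stimulation of albumin accumulation over that hour, with no large distortion from processing. Use background-subtracted, unsaturated z-stacks at identical settings, normalise per cell, and image the virus stain sequentially in a well-separated channel. Averaging all cells gives the monolayer response, which may be smaller than that of antigen-positive cells alone. Describe it as net uptake, since some albumin leaves the cells during the hour.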